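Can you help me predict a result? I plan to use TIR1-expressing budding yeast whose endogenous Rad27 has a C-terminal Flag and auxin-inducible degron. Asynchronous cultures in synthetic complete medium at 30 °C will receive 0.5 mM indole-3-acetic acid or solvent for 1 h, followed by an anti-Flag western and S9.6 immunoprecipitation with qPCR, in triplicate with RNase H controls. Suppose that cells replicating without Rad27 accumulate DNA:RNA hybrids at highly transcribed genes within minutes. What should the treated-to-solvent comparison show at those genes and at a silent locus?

Rad27 binds PCNA through a motif near its C terminus, close to where your tag sits, and TIR1 can cause some degron turnover without auxin. Your solvent control could therefore have slightly less Rad27 activity than wild type. To erase the comparison, though, it would have to be nearly null already. Rad27 generally tolerates C-terminal tags, the fusion retains both the nuclease domain and the PCNA-binding motif, and nothing you describe suggests such a severe defect. Both arms carry the same tag, so a mild impairment would at most raise the baseline and trim the fold change.

The timing also works. Auxin typically removes most of a degron-tagged protein within roughly 15 to 30 minutes. With a cell cycle of around 90 to 120 minutes, a substantial share of the culture will then replicate without Rad27 before harvest, and on your assumption those cells form hybrids within minutes.

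Expect a clear Flag band with solvent and a faint or absent one with auxin. S9.6 recovery, as a percentage of input, should be higher after auxin at the highly transcribed genes, giving a treated-to-solvent ratio above one. Its size can't be predicted, and cells that haven't replicated during depletion will dilute it. RNase H should reduce those signals to near background in both arms. The silent locus should stay near background, with a ratio of about one.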